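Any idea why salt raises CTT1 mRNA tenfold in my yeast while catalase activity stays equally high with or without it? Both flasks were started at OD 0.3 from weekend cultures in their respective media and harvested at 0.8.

Most likely you are measuring catalase left over from the weekend cultures. Stationary-phase yeast accumulate plenty of both Ctt1 and the peroxisomal catalase Cta1, with or without salt, so even a starter grown in control medium arrives induced. Going from OD 0.3 to 0.8 is only about 1.4 doublings, so dilution alone would leave nearly 40% of that starting specific activity. The mRNA turns over within minutes and reflects current conditions, while the inherited enzyme can swamp the difference in new synthesis.

The quickest check is to assay the weekend starters, your unsalted harvest and a culture kept in log phase overnight. Carryover predicts very high, high and barely detectable activity, respectively, on glucose. Measure the two starters separately, because if the unsalted one holds more catalase, that would further hide the induction.

For the next attempt:

1. Grow a starter from a fresh colony in unsalted medium with 2% glucose.
2. Dilute it enough for about ten doublings overnight without exceeding OD 0.5. For a 90 minute doubling time and 15 hours, start near OD 0.0004. Set up three staggered dilutions so one is ready in the morning.
3. Split that culture at OD 0.3 to 0.4. Add NaCl in warm medium to one half (0.4 M final is typical) and the same volume of plain medium to the other.
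4. Sample RNA at 0, 15 and 30 minutes, and activity at 0, 30, 60 and 120 minutes. Stronger salt delays the response, so extend sampling if you use 0.7 M or more.
5. Normalize activity to total protein, since salt shrinks cells and alters OD.

The other cause worth checking is a saturated assay, which would also make both samples look equally high. Run your existing extracts at fivefold and twentyfold dilutions and confirm that initial rates scale with protein. At 240 nm, use about 10 to 20 mM peroxide, watch for bubbles and include a boiled extract blank.

If the baseline stays high with fresh cells and a linear assay, suspect Cta1, particularly on a nonrepressing carbon source. A native gel stained for catalase or a cta1 deletion will separate the two activities.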